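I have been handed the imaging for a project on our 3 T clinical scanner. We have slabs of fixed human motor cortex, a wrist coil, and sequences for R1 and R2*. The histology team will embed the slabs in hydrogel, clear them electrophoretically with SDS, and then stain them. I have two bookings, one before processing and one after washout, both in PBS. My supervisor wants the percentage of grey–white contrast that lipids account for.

My first thought is to subtract one scan from the other, but what else changes between those bookings? The slabs get bigger. Cleared tissue can reach roughly triple its volume, and PBS will not bring it all the way back. Any remaining protein and iron will be spread through more water. I could get a featureless image and credit lipids with contrast that was merely diluted.

So I need a third booking with the slabs at their starting size. Index matching in 47.5% 2,2′-thiodiethanol (TDE) should achieve that, and some contrast may reappear.

I will take the PBS baseline and the PBS scan after washout as planned. Then I will leave the slabs in TDE until both size and rates stop drifting, and scan before anyone stains them. Every session gets a vial of its own medium. I will segment grey and white matter each time to verify that both really return close to baseline.

For each rate, I will take C as white minus grey and tabulate 1 − C(after)/C(baseline) twice, labelling PBS as buffer-matched and TDE as volume-matched.

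Can I tell whether dilution explains any gap? As an unvalidated check, I can calculate [R(tissue) − R(medium)] × V/V(baseline) for each tissue and rebuild the contrasts. If the corrected PBS and TDE values agree, dilution looks plausible. Otherwise, I should suspect the solvent or the model.

I must not label either column as pure lipid. TDE changes relaxation and has its own proton signal, so I will inspect the vial and the echo decays. I also need adjacent tissue tested for iron loss, which matters most for R2*, and for lipid lingering in white matter.

The evidence for recovery is slight and does not separate shrinkage from solvent effects. I will have to establish its size at 3 T for each rate myself.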